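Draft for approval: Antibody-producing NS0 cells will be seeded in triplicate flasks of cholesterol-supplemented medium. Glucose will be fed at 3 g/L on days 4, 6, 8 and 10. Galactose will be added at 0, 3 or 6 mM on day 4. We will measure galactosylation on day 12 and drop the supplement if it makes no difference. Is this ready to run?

The candidate is dwarfed by a related nutrient, and cells may make little use of an ingredient that stays so rare. Your top galactose dose is about 1 g/L against 12 g/L of fed glucose, so the screen could reject something useful.

In CHO cultures, replacing glucose can reveal effects that boluses miss, though ratio hasn't been disentangled from amount and schedule. Experience elsewhere is uneven, and NS0 needs its own check:

1. Add arms in which galactose replaces 10, 21, 42 and 83% of each 3 g/L feed.
2. Give matching galactose doses over full glucose, on the same days, to test whether removing glucose matters.
3. Track titer, viability, osmolality and glucose, cutting the fraction if glucose is depleted.
4. Drop galactose only if replacement also gives no useful shift.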